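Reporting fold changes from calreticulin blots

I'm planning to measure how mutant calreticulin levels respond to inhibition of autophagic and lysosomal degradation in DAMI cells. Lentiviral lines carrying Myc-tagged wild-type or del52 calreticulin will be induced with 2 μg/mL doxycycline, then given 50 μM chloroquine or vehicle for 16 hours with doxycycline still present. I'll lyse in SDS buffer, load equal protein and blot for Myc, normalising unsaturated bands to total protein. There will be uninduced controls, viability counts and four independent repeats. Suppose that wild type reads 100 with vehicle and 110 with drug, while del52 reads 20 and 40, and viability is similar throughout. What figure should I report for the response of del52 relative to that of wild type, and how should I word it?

I'll start with the arithmetic. Wild type rises by 110/100, or 1.1-fold, and del52 by 40/20, or 2.0-fold, so the ratio of responses is about 1.8. Because the baselines differ fivefold, comparing each line with its own vehicle is appropriate, and it also cancels constant differences in lentiviral copy number or tag detection.

If this turned out to be wrong despite clean controls, where would I look? One possibility is that chloroquine never blocked lysosomal function, which neither viability nor uninduced lanes would reveal. That would worry me if nothing had changed. Here del52 doubles, the exposure of 50 μM for 16 hours is ordinarily ample, and both lines share a parental background. The drug would have to work much less well in the wild-type line to create the contrast, which seems unlikely. LC3-II and p62 blots on the same lysates would document the block.

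The other step I cannot see is why del52 accumulates. It lacks KDEL and can be secreted, and chloroquine can disturb secretory trafficking as well as lysosomes. Retaining protein that would otherwise leave could plausibly contribute to a rise of this size. Likewise, long-lived wild-type protein might change little in 16 hours even if lysosomes eventually degrade it. These possibilities limit claims about the degradation route, but they leave the measured response intact.

I would report about 1.8-fold, calculating the ratio within each repeat and giving the geometric mean with its confidence interval. My wording would be: "Chloroquine (50 μM, 16 hours) increased cellular Myc-tagged del52 calreticulin 2.0-fold and wild-type calreticulin 1.1-fold relative to their respective vehicle controls, giving a 1.8-fold greater fold change for del52." I would add that del52 remained below wild type, rising from 20% to about 36% of its level, and describe the result as consistent with lysosomal turnover of del52.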